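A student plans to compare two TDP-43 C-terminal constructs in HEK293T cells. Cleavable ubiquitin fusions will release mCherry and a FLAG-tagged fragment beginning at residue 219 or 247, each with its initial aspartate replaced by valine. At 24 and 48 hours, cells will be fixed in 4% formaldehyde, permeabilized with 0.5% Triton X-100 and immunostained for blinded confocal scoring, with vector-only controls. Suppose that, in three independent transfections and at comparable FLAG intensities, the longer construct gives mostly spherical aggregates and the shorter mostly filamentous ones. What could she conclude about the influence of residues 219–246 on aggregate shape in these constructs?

She could conclude that residues 219–246 influence aggregate shape in these constructs in HEK293T cells. Including them favours spherical aggregates, while the fragment lacking them favours filamentous ones.

The comparison isolates that segment well. Ubiquitin cleavage releases fragments with defined starts, and both begin with valine, avoiding the rapid degradation that an N-terminal aspartate would trigger. They share the tag and the remaining sequence, including the aggregation-prone C-terminal domain. Blinded scoring and three independent transfections support a reproducible difference.

The main alternative is that one fragment simply accumulates to a higher level, since concentration can affect how a protein assembles. For that to explain the result, shape would have to follow abundance, but the difference appears at comparable FLAG intensities. Fixation and permeabilization are also identical for both.

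The extra residues, which form part of the second RNA recognition motif, therefore shift the form of the assemblies. Whether they do so through folding, self-association or binding partners remains open, as the images describe shape at light-microscope resolution.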